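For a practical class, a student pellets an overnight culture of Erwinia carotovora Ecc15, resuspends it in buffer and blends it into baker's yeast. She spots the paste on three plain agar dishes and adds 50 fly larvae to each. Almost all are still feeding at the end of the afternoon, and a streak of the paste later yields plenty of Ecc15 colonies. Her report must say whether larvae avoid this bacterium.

**1. Can she report that larvae are indifferent?**

No. Plain agar can erase the response. Stationary-phase Ecc15 apparently must restart its metabolism to repel larvae, and yeast paste alone is insufficient.

**2. Don't the colonies prove that the stimulus was there?**

They prove only that the bacteria were alive.

**3. What should she do next?**

She should rest the same paste on LB agar and plain agar for 30 minutes, add larvae, and count leavers repeatedly over 2.5 hours in darkness. Most should leave on LB, and hardly any on plain agar.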